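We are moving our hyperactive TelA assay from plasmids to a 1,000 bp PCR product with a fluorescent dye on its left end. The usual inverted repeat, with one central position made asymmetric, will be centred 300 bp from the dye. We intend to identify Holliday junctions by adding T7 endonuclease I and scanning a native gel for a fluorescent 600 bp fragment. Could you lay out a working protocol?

Plan to look for a fluorescent 300 bp fragment as well. Junctions made by hyperactive TelA at this repeat can be cut mainly into single arms, leaving little at 600 bp. One asymmetric position leaves the products essentially unchanged, and even three do not reliably restore the two-arm pattern.

Begin by writing out the sizes. With arms of a = 300 and b = 700 bp, single arms run at 300 and 700 bp. The two-arm products, 2a, a + b and 2b, run at 600, 1,000 and 1,400 bp. Your dye reveals only the 300, 600 and 1,000 bp fragments, so stain for total DNA after scanning.

Next, separate the TelA reaction on a gel and recover each slow species by itself. This removes unreacted PCR product, which would cover the 1,000 bp cleavage product. Give each preparation 3 units of T7 endonuclease I for 2 to 10 minutes at 30 °C, and run it on native agarose, keeping 300 bp on the gel.

Beside it, load purified junction that received no nuclease and unreacted PCR product that did. Check also that the mutant does not simply resolve the site into hairpin telomeres, since those would run at 300 and 700 bp too. Arm-length DNA in any of these controls needs explaining before you continue.

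Finally, read the slow band together with the products. Its loss on nuclease treatment, while linear DNA survives, supports a branched junction. If two-arm products dominate, interpret them as usual, with clear 600 and 1,400 bp bands showing that like arms were joined. If the controls are clean and 300 and 700 bp dominate even in an incomplete digest, record them as junction products and leave pairing orientation to a different assay.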